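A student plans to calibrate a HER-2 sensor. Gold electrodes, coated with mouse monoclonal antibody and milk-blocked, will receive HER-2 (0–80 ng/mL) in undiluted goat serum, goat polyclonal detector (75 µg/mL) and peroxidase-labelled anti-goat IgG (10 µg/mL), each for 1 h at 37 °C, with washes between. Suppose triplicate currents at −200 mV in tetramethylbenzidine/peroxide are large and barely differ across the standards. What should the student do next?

I picture myself as the peroxidase-labelled anti-goat antibody, arriving last at the electrode. I am meant to find goat detector sitting on HER-2, but I bind any goat IgG, so what happened here before I came?

For an hour at 37 °C, this surface sat under undiluted goat serum containing roughly 10–20 mg/mL IgG, over a hundred thousand times the mass of HER-2 in the top standard. Some of those molecules will have found gaps in the milk layer or stuck to the protein coat, and washing won't remove them all. Retaining just one part in a hundred thousand would rival all the HER-2 offered. They stay through the detector hour, I bind them during mine, and my enzyme then oxidises tetramethylbenzidine wherever I am anchored. Every standard had the same serum, so I report a large, nearly constant current, even at zero.

Could I be held by something else? The detector, at 75 µg/mL, could stick without HER-2, and I may cross-react with bovine IgG in the milk or with the mouse capture antibody. These could contribute, although serum IgG is my intended target and is far more abundant. Might HER-2 simply have saturated the capture sites? That would leave the zero standard low, which it isn't.

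So I am most likely reporting goat IgG from the diluent, and the student should not fit a calibration to these currents. The next run should compare zero-HER-2 electrodes given goat serum or buffer, each with and without detector. A large current with serum and no detector, falling in buffer, would confirm it. The standards should then be remade in BSA buffer or a non-ruminant serum checked for cross-reactivity. If the buffer blank stays high, the student should replace the milk with IgG-free BSA, use a cross-adsorbed conjugate and titrate both antibodies down. If goat serum is essential, a directly labelled detector would remove the need for me.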